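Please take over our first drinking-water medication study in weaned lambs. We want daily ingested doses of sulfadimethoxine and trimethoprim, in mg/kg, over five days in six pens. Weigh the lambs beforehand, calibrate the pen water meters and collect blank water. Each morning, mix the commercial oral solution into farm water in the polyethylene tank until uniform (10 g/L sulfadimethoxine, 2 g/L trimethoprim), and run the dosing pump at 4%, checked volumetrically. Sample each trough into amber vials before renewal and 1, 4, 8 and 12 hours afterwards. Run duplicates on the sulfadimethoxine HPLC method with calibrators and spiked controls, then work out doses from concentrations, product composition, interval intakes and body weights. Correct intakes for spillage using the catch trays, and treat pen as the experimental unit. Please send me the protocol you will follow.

Two doses are wanted here, but only sulfadimethoxine is measured. The trimethoprim figure would rest on the product's five-to-one ratio surviving all the way to the trough, so I need to consider whether the drugs travel together.

The tank is where they could separate. Sulfadimethoxine dissolves well as its salt in alkaline solution, whereas trimethoprim is a weak base whose uncharged form dissolves to only roughly 0.4 g/L. Commercial solutions generally rely on cosolvents, which farm water will dilute. At 2 g/L in a probably alkaline tank, much of the trimethoprim could crystallize and settle, even after looking uniform. The pump would then deliver depleted liquid or occasional sediment. The nominal trough concentration of 80 mg/L is comfortably soluble, but that cannot help drug left in the tank. Pump checks and sulfadimethoxine results could both look perfect throughout.

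Other losses worry me less. Amber vials protect the samples from light, trough sampling captures sulfadimethoxine lost upstream, and catch trays account for spillage. Poor palatability would appear in the metered intakes. The overnight gap is bracketed by the 12-hour and pre-renewal samples, when lambs usually drink less anyway.

I will follow your protocol with two changes. First, I will measure both drugs in every trough sample, using an HPLC method validated for each. Second, I will replace the concentrated stock and 4% pump with tanks mixed daily at drinking strength, 400 mg/L sulfadimethoxine and 80 mg/L trimethoprim, fully dissolved and fed through the pen meters. Weighing, meter calibration, blanks, sampling times, duplicates and controls will stay as written for six pens over five days. Each drug's daily dose will be its own mean interval concentration multiplied by spillage-corrected intake, summed and divided by total pen body weight, with pen as the unit. The extent of precipitation depends on your formulation and water, but I am confident that assuming the ratio risks substantially misreporting trimethoprim.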